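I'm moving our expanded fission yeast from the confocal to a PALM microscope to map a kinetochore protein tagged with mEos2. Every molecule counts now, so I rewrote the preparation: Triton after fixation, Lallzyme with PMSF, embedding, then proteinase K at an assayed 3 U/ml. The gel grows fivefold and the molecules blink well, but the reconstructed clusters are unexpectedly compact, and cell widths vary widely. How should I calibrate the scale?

Repair the preparation first, because no single scale factor corrects uneven swelling. Take out the PMSF. At such a low proteinase K dose, the protease contaminating Lallzyme probably provides digestion that cells need to follow the gel. To preserve mEos2, use no detergent before wall removal and include 0.05% fresh glutathione in the polymerizing gel. This explanation rests on limited evidence, so prepare one culture with and without inhibitor. Resume PALM once cell width and nuclear diameter both match the gel's fivefold increase.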